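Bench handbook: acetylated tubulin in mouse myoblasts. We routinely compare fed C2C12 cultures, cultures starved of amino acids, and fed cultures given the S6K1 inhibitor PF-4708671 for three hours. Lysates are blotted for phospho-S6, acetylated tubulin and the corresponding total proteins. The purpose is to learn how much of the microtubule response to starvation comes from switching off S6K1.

These bands arise from two differently inactivated kinases. Starvation lowers S6K1's Thr389 phosphorylation, whereas PF-4708671 raises it.

1. Add phospho-Thr389 and total S6K1 blots, because phospho-S6 falls either way.
2. Expect the drug to lower acetylated-to-total tubulin relative to vehicle, possibly because acetylation needs dephosphorylated S6K1. Stress generally raises this ratio.
3. Confirm across doses and times, because the evidence is thin and may not transfer to myoblasts.
4. Interpret the drug separately from starvation. It may also disturb non-catalytic functions, so a decrease cannot prove that catalysis is required.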